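Turning something off often leaves part of it running. Synthetic biologists see this when they block a T7 promoter, a strong genetic switch, with repressor protein. However much they add, expression levels out above background, and the stronger the promoter, the larger the leak.

Imaging physicists see it when hunting faint deuterium signals. Extinguished room lights can still broadcast interference, probably because their electronics remain powered. With noise in both the on and off states, the lighting looks innocent. In each field, the supposed zero contains the very thing being studied.

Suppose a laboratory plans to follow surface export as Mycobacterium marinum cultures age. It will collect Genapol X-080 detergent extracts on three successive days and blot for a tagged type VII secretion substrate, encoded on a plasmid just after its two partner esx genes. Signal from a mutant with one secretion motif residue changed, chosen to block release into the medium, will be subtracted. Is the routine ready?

The subtraction assumes that a minimal intervention gives total shutdown. Whatever activity escapes gets subtracted from the answer. The mutant is the repressed promoter or the darkened lamp, and its extractable protein is the leak or the interference. Export could seem negligible on all three days.

Experience here is limited to one substrate, but the residue change can stop release while leaving essentially the whole Genapol signal. Why remains unclear.

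The laboratory should first build a control with both esx genes deleted, which can remove both signals. The promoter and the substrate's ribosome-binding site, coding region and tag must stay. At each culture age, blots should show substrate in the cells and none in the medium or extract before that strain is used as the baseline.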